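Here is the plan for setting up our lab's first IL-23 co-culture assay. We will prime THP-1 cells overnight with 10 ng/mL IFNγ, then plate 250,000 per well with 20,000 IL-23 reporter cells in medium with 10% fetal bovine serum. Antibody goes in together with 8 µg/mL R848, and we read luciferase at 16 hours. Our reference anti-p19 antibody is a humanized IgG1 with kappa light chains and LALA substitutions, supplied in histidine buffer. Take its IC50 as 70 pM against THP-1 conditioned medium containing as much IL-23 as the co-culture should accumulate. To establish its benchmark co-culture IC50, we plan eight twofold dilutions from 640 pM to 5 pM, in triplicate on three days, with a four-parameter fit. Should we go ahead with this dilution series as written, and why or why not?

The series is well centered if the 70 pM potency carries over. Even then, a unit slope gives only 640/(640 + 70) = 90% inhibition at the top dose, leaving little room for a shift toward weaker potency.

Several causes of a shift are unlikely. IFNγ raises Fc receptor expression on THP-1 cells, but LALA greatly reduces that binding. Histidine buffer will be diluted to insignificance. Simple titration by more cytokine is addressed by the matched amount of IL-23.

Matching the amount does not match its delivery, however. In conditioned medium, antibody binds a fixed pool of cytokine. In co-culture, fresh IL-23 is continually released beside the reporter cells, and may reach their receptors before antibody captures it. Adding antibody together with R848 ensures that it is present early, but does not make capture faster.

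Assuming a typical association rate of 10⁶ per molar per second, 640 pM antibody captures cytokine at 10⁶ × 6.4 × 10⁻¹⁰ = 6.4 × 10⁻⁴ per second. A new molecule therefore stays free for about 1/0.00064 ≈ 1,600 seconds, whereas diffusion to a neighboring cell takes seconds. Suppressing that signal could require considerably more antibody.

If the IC50 rose tenfold, to 10 × 70 = 700 pM, the top dose would inhibit by only 640/(640 + 700) = 48%. A four-parameter fit would then have no inhibited plateau to anchor it, and three days of replication would not supply one.

The series should be widened before benchmarking. Use twelve threefold dilutions from 200 nM, ending at 200,000/3¹¹ ≈ 1.1 pM, with the same replication. Include a matched isotype control to check for nonspecific effects at the higher doses. The co-culture IC50 will probably exceed 70 pM, though by an uncertain amount, and this range is very likely to capture it whether or not it shifts.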